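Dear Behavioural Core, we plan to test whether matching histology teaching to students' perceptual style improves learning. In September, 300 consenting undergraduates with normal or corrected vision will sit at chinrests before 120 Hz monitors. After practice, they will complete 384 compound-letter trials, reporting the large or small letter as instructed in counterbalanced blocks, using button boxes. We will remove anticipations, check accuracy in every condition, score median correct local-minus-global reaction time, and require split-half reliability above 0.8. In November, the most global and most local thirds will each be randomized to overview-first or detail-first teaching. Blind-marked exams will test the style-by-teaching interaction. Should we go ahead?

I'll start with whether 384 trials can separate students. With 192 per level and a trial-to-trial spread of roughly 100 milliseconds, each difference between medians has an error of around 13 milliseconds. If students differ by roughly 30 milliseconds, split-half reliability above 0.8 is attainable. The eight-millisecond screen refresh affects both conditions equally, and the accuracy checks should expose students trading correctness for speed.

The timescales trouble me more. The task samples perhaps twenty minutes of behaviour, but the label must hold for about two months. Both halves of a session share that day's attentional set, fixation strategy and block order, so they can agree closely even if the score is temporary. Counterbalancing removes order effects from the group average while leaving them in individual scores. Subtracting the two reaction times also cancels much of what is stable about a person, including general speed. Nothing here establishes that the remainder lasts until November.

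Would taking the extreme thirds protect against that? Their September means would be about 2.2 standard deviations apart. If the correlation across months were 0.8, roughly 1.8 would remain, but at 0.3, only about 0.7 would. With 50 students per combination, the detectable interaction is already large, roughly 0.8 exam standard deviations. Randomization and blind marking protect the teaching comparison, but a null interaction could simply mean that the groups no longer differed much in style.

I would make one change before going ahead: repeat the task shortly before the November randomization, and proceed with the matching trial only if scores meet a preset stability threshold, such as a correlation of about 0.7 with September. I am confident that split-half reliability cannot settle this, and moderately confident that drift is large enough to threaten your interpretation.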